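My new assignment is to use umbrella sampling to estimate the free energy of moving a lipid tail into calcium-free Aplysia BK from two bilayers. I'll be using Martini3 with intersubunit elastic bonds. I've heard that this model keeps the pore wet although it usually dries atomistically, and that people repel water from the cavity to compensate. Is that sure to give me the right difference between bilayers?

No, it is only my best bet for representing the dewetted state. In occupancy runs on this channel, excluding water boosts lipid entry and practically removes the contrast between POPC and 3:1 POPE:POPS, so I should check my free energies for the same dependence. But I may be creating a hole that any lipid will fill, hiding a preference that natural drying would retain. Matching dry profiles wouldn't prove the bilayers equivalent. I'll run otherwise identical wet and water-excluded windows for both bilayers and report two free-energy differences.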